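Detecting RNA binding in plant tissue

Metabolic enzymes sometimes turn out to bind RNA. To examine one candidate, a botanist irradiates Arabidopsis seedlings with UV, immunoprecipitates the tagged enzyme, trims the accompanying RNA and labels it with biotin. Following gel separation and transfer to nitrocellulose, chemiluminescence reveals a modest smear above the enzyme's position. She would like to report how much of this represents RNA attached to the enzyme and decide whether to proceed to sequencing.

It is tempting to count the whole smear, on the grounds that free RNA passes through nitrocellulose. In practice, transfer only enriches for crosslinked RNA. A remainder of non-crosslinked RNA can stay behind, depending on supplier and product. It commonly amounts to somewhat less than a tenth of the signal and occasionally to a fifth or more. These values rest on narrow evidence and may differ in plants, so the botanist should proceed as follows.

1. Immunoprecipitate from equal amounts of irradiated and unirradiated seedlings. This pairing matters most, because empty membrane beside a lane cannot reveal retained sample RNA.
2. Label both preparations by ligating biotinylated cytidine in place of the RNA adapter.
3. Run them side by side, transfer to the product intended for libraries, and develop together. If considering another product, split the samples across both.
4. Measure the intended excision region in both lanes at the same unsaturated exposure, subtracting local background.
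5. Calculate R = irradiated signal / unirradiated signal. Roughly 1/R of the smear is independent of UV.
6. Look into values below about five, which is a guide rather than a validated cutoff. Unirradiated signal that falls on another product points to the membrane. Faintness in both lanes suggests inadequate crosslinking or recovery.
7. Check separately for RNA supplied by the membrane itself, by seeking foreign sequences in input libraries. Inputs are especially vulnerable because they receive adapters only after transfer. A product that does well here can do worse on retention.
8. Before discarding a membrane or dataset, prepare libraries on both products. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. Use replicates on one membrane as the benchmark.

If the products agree about as well as replicates, retention is unlikely to be distorting the binding map. Visible background generally has little effect on eCLIP enrichment, though this may not hold for protocols lacking input normalization.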